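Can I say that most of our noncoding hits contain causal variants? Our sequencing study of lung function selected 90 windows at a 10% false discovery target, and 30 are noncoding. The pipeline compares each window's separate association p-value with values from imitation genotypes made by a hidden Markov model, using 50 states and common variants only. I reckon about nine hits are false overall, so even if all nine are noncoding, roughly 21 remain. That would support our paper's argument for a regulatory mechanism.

Hold that claim until you have checked your genotype generator and test statistic as a pair. Your subtraction depends on the 10% being achieved, but hidden Markov knockoffs scored with marginal p-values can run above target, even with your settings. A noncoding window may simply echo a linked coding variant more strongly than its knockoff does.

Use your actual genotypes to simulate a few hundred traits with realistic effects, including some with only coding causes. Put each through the full analysis and record the proportion of hits without a causal variant, entering zero when nothing is selected. Average these proportions, and repeat with several distance allowances. Examine noncoding hits separately too. Permuting lung function would hide the problem by erasing the signal that leaks.

Preferably, redo the scan with sequential knockoffs and check those the same way. Each is a variant's fitted dosage plus permuted residuals, from a regression on correlated neighbors outside its tight cluster and their existing knockoffs.

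If you cannot rerun, give the simulated rate, or say that 10% is nominal and may be too low. No established multiplier will repair your nine.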